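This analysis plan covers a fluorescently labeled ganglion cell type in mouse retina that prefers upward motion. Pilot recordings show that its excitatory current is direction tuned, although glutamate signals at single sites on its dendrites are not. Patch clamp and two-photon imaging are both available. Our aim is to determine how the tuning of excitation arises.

The primary analysis will map individual glutamate inputs in space and time, using 20 µm bar noise at several orientations. We will regress kinetics, half-maximum width, orientation and surround properties on position along the preferred axis, grouping by cell and animal. After checking summed inputs against held-out motion, we will equalize each property and measure the selectivity lost.

Whole-cell maps will be secondary because pooling conceals spatial differences, which can produce almost as much tuning as timing differences. That expectation rests on modeling, so we will not presume either mechanism.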